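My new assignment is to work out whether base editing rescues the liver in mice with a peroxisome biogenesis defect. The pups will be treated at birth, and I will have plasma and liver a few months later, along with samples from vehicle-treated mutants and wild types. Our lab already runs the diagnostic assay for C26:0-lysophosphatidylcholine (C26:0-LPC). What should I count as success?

I cannot make success depend on our diagnostic assay. After this kind of correction, C26:0-LPC remains at untreated levels for months, even within the liver, while total liver C26:0, fat staining and gene expression become nearly normal. Sharing a fatty acid does not make lipids fall together. So I will sequence liver DNA for the corrected fraction, stain sections, and compare total liver C26:0 and phytanic acid with both control groups. If those show recovery, I will call the liver rescued, report the high C26:0-LPC, and leave the dose alone.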